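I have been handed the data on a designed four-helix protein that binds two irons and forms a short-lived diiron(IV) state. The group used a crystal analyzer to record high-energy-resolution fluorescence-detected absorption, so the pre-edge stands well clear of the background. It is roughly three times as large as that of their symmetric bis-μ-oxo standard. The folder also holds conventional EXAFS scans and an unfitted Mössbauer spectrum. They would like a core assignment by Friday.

These peaks get most of their strength from iron 4p character mixed into the 3d levels by short, lopsided, covalent bonding. The analyzer sharpens the features, but a tight bridge still causes mixing just as a terminal oxo does. In calculations, skewing a closed core can roughly quadruple its area. So I cannot call this core open on a factor of three. All I can write today is that at least one iron is far from centrosymmetric.

I need symmetric closed, skewed closed and open models, all built inside the helix bundle. I will try different terminal protonation states and hydrogen bonds for each, because those move the intensity too.

The neglected files matter most. I will fit the EXAFS for the Fe–Fe separation and check every model against it. Something near 2.8–3.0 Å would suggest closed, while 3.2 Å or longer would suggest open.

Next I must ask whether the irons are alike, since the skew that brightens a closed core should also drive its isomer shifts well apart. I will simulate each Mössbauer spectrum from the two computed shifts, trusting them to about 0.1 mm/s, and borrow the measured quadrupole splitting because computed ones are shakier. A lone narrow doublet would count against the skewed model. A pair would leave both options alive.

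Only then will I compare pre-edge shapes, areas, kΣf, and centroids, Σ(fE)/Σf, where f is oscillator strength and E is transition energy. I need k and the energy offset from known complexes measured and processed identically, since this detection mode need not reproduce conventional areas. I will allow at least 10% on area.

The quadrupling has only one computed model behind it, so I must derive the ranges afresh for our ligands and spin states. Unless one candidate satisfies all the measurements, Friday's answer is that the topology remains unresolved.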